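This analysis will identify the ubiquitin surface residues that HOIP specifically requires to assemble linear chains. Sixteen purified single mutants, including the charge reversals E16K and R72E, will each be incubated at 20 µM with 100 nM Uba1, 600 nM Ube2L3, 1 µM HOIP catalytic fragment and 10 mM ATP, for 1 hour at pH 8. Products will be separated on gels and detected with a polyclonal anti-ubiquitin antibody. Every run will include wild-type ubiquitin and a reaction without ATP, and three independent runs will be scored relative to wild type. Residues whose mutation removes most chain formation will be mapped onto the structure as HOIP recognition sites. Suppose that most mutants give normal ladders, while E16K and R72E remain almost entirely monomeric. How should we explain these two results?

I notice that a ladder requires ubiquitin to be activated by Uba1, passed to Ube2L3 and then used by HOIP as both donor and acceptor. Failure at any step leaves monomer, and neither the wild-type nor the no-ATP control tells me which step failed.

Could the mutants be misfolded? Ubiquitin is very stable, Glu16 is exposed and Arg72 lies at the start of the flexible tail, so I think that unlikely.

An upstream block is much more serious for R72E. Arg72 is a principal determinant by which Uba1 recognizes ubiquitin, and reversing its charge should severely impair activation. Having 20 µM substrate and an hour could mask a mild defect, but probably not one this large. Arg72 may also contact HOIP, but this assay cannot show that if little mutant reaches the ligase. Glu16, in contrast, lies away from the main E1 and E2 binding surfaces and close to Met1, whose amino group HOIP must position for attack.

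I would therefore explain the two results differently. E16K most likely reflects a real HOIP defect in using the acceptor ubiquitin, whereas R72E most likely fails at E1 activation and should not be mapped as HOIP-specific on this evidence. I would check Uba1 and Ube2L3 thioester formation on nonreducing gels, expecting E16K to load normally and R72E poorly. I would then offer each mutant, with its C-terminus blocked, as acceptor to an N-terminally blocked but otherwise normal donor, expecting E16K to fail and R72E to work.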